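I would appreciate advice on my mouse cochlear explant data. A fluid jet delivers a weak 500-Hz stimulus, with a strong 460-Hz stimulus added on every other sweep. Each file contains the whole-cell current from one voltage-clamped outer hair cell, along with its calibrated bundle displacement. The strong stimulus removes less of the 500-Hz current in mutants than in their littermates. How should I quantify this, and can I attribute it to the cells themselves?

Subtract the complex 500-Hz current with both stimuli from that with the weak stimulus alone, then compare magnitudes between genotypes at matched displacement and holding potential.

Similar frequencies can yield misleadingly small differences in round-window recordings, because the affected cells lie along a traveling wave and their currents offset one another. Your pipette measures just one cell, so neighbors cannot cancel its contribution. Keep 460 Hz. Provided recording quality is comparable, a reproducibly smaller difference means that the mutant cells have less suppressible current under these conditions.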